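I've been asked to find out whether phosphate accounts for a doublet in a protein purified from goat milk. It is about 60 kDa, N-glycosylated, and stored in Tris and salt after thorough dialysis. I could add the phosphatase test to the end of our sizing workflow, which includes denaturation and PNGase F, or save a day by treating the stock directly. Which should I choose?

Milk's free phosphate could inhibit the enzyme, but dialysis will have dealt with that.

What separates the routes is how much else is on the protein when I test it. Bulky appendages, or the fold itself, might protect a small group, and appendages might also make its departure invisible on a gel. On the quick route the glycans stay, so an unmoved pair could have me blaming milk proteases for a difference due to phosphate. A shifting control wouldn't protect me.

I know that a Golgi glycoprotein's doublet can persist through either digest alone and merge after both, for reasons still unclear. I can only suspect the same of a milk protein, but that justifies the day.

I'll take the sizing route, countering the SDS with nonionic detergent and adding phosphatase and cofactors after PNGase F. Mock and both single digests will get identical handling. Before saying anything against phosphorylation, I'll see whether the pair left by PNGase F becomes one band of equal total signal in the double digest.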